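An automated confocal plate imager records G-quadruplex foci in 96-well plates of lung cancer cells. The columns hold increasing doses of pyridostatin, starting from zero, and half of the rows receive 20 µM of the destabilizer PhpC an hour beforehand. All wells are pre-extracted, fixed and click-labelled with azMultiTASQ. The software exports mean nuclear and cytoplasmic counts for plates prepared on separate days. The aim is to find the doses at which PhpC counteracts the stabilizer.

Let V be the count in one compartment of vehicle wells. A given stabilizer dose multiplies it by a, so L = aV. PhpC alone multiplies it by b, so P = bV. Together they give PL = abRV, where R is the factor by which PhpC changes the stabilizer's fold effect.

The direct comparison yields PL/L = bR, which isolates R only if b equals one. Yet with this staining, b can be around 1.5 in nuclei and four or five in cytoplasm. PL can thus exceed L despite real suppression.

The zero-dose wells supply b = P/V, and dividing it out gives

R = (PL/P)/(L/V).

Compute this for each day, dose and compartment. Where L/V clearly exceeds one, test across days whether log R is negative.

If the two effects merely added, a raised baseline would also push R below one. Therefore require PL − P < L − V as well, and rule out saturation from merging spots. The size of b is poorly established and depends on the protocol, so estimate it on every plate.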